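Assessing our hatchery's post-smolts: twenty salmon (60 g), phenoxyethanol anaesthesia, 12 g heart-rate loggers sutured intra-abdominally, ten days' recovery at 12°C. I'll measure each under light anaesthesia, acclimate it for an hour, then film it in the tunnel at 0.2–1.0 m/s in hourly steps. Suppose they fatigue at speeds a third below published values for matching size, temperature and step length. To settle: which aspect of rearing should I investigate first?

Before looking at rearing, I need to ask whether these fish are comparable with the published ones. A 12 g logger in a 60 g salmon is 20% of body mass, ten times the traditional 2% guideline. That guideline is conservative, but not by this much.

If the logger is roughly twice as dense as water, it occupies 6 mL and adds 6 g of submerged weight. The whole swim bladder holds roughly 3–4 mL and already supports the fish. Compensation would require more than doubling it inside a crowded abdomen. I would therefore expect the fish to swim with a distended body while continuously spending energy on lift, which could readily cost a third of its fatigue speed.

Could recovery time matter too? Incisions will be incompletely healed after ten days at 12°C, and handling stress takes several hours to subside, against the one allowed. I expect these effects to be smaller, and waiting longer would not remove the load.

I wouldn't investigate any aspect of rearing yet, because the logger is the likeliest cause. I would swim untagged fish from the same stock after overnight acclimation, and pursue rearing only if they also fall short. For heart rate, I would need loggers near 1–2 g or fish of roughly 600 g.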